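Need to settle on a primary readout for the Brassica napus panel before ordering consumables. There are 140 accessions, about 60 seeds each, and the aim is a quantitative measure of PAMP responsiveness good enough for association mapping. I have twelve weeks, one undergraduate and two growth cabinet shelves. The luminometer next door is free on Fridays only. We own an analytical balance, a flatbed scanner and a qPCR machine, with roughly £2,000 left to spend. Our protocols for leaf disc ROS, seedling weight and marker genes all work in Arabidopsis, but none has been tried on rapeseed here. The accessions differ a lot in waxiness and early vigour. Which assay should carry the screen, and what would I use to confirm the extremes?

Use leaf disc ROS, which is cheap and less confounded by vigour than seedling weight.

1. Spend two weeks piloting six contrasting accessions with 10 to 100 nM flg22, choosing a subsaturating dose. If wax weakens signals, halve the discs or use L-012.

2. Screen over seven Fridays, sowing 60 accessions weekly to give three independent replicates each. Float 4 mm discs from same-stage leaves on water overnight. Six treated and two mock discs per accession means about six plates each Friday, including two reference accessions per plate.

3. Map log integrated luminescence, adjusted for plate and date.

4. Confirm about five accessions per extreme by qPCR of two markers an hour after infiltration, which bypasses the wax. Check primers against both subgenomes.

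If ROS fails the pilot, use seedling weight relative to each accession's mock. Try that with and without the usual 1% sucrose first, since sugar may mask inhibition in a new species.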